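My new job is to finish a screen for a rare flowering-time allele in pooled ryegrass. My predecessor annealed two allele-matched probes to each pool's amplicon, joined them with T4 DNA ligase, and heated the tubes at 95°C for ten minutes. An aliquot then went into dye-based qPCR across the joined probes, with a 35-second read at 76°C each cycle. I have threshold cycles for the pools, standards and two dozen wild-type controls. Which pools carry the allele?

Probes, a ligase and a hot fluorescence read remind me of real-time ligase chain reaction. There, a thermostable ligase stays active throughout cycling and probably makes false joins during each read, so the hold should be as brief as the instrument can manage.

What matters is whether any ligase is working while this plate is read. T4 ligase does not survive ten minutes at 95°C. All joining ended before the qPCR began, so the 35 seconds cannot add ligation products, and I have no reason to repeat the screen with a shorter hold.

I'll calibrate normally, fitting Ct = a + b × log10(frequency) to the standards. From the controls' mean m and standard deviation s, I'll call a pool positive if its Ct is below m − 3s. If it is also below m − 10s and within the calibrated range, I'll report its frequency as 10^((Ct − a)/b). Any misjoining during the original incubation is represented in the controls, which went through the same procedure.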